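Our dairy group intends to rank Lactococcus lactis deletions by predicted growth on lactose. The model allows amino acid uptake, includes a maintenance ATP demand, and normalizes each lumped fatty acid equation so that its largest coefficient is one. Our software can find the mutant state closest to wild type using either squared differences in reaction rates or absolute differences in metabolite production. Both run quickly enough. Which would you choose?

Ask of each score whether it would survive an innocent rewriting of the model. When quantities are combined into one penalty, each counts according to its numerical size. If a formatting convention sets that size, the convention ends up helping to pick the winner.

Your normalization is such a convention. Dividing a lumped equation by fourteen, say, leaves its chemistry alone but multiplies its flux by fourteen. Under the first option, which is quadratic MOMA, the same physical change then costs 196 times as much. The solver will tend to shield fatty acid synthesis and disturb other pathways. In yeast models, rescaling can move growth in either direction and even reverse essentiality calls. I suspect that your ranking is vulnerable too, and running MOMA with and without the normalization would show how much.

I would choose metabolite production, the approach called MiMBl. A distance summed over fluxes depends on each reaction's arbitrary scale, but production is coefficient times flux, so the factor of fourteen drops out. That holds in any organism, though better agreement with experiments is supported only thinly, and in yeast. Make sure that the software splits reversible reactions in both the model and the reference, and retains cofactors such as ATP and NADH. Inspect solutions for reactions running both ways at once, which can fake production, and forbid this with binary direction variables if needed. Then undo the normalization, converting bounds and reference fluxes too, and check that you recover the same growth and optimal distance.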